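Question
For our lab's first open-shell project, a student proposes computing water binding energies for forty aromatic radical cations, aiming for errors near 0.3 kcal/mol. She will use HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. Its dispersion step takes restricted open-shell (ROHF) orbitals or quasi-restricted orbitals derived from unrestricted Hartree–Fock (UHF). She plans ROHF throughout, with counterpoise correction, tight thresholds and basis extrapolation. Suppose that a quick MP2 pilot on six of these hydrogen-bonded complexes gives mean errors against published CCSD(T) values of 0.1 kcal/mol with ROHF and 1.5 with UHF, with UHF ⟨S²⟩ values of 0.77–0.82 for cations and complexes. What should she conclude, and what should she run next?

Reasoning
The pilot appears to endorse ROHF, but it tested MP2, and the ranking transfers only if the two methods depend on their reference in the same way.

Unrestricted MP2 is known to react badly to spin contamination in aromatic radicals. Values of 0.77–0.82, against an ideal 0.75, are modest, but small changes on binding can unbalance a large correlation correction. The 1.5 kcal/mol error could therefore arise mainly in the perturbation step. HFLD has no such step for correlation within the fragments, and its UHF route calculates dispersion with quasi-restricted orbitals. That source of failure is largely removed.

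The success of ROHF is equally uncertain to transfer. ROHF lacks spin polarisation, and MP2 can partly restore it while also correcting the fragments' charge distributions. HFLD adds only dispersion, leaving electrostatics and induction at the Hartree–Fock level. This is tolerable for many closed-shell complexes, where the omitted terms are small or cancel. In a radical cation hydrogen bonded to water, electrostatics and induction dominate, and spin polarisation can alter the charge at the donor site. UHF includes that response, whereas ROHF-based HFLD has no later stage at which to recover it. The ranking could thus reverse.

Basis incompleteness, superposition error and local truncation are less troubling, because the planned settings address them. Those settings cannot supply missing correlation, however, so both references might miss 0.3 kcal/mol.

She should conclude only that ROHF is the better reference for MP2 on these complexes. Next she should run HFLD itself on the same six, with both ROHF and UHF plus quasi-restricted orbitals, using the benchmark geometries and production settings. She should confirm that the second route uses the true UHF interaction energy, since substituting the quasi-restricted determinant's energy would discard the spin polarisation. It is quite clear that the pilot cannot settle the choice, while a UHF advantage is only plausible. The forty should proceed with whichever route meets the target against CCSD(T), or with full local coupled cluster if neither does.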